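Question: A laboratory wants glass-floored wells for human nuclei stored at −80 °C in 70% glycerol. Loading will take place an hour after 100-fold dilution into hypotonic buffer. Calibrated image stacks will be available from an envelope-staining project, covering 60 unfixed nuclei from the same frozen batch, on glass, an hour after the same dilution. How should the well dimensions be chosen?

Model answer: Measurements made for one job are being carried into another that uses stored material. That can mislead when a lasting change intervenes between the state measured and the state used. Nuclei frozen in this medium can remain about a quarter narrower and a third lower than fresh ones after dilution, so fresh dimensions would give oversized wells.

Such an error requires the two sets of nuclei to have different histories. These share their batch, storage, buffer, surface and delay, so whatever shrinkage occurs is already in the images.

The laboratory should use the stacks directly, with no correction factor. It should average each nucleus's long and short axes for width, read height from the stack, choose dimensions that cover the observed spread, and add its normal loading clearance.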